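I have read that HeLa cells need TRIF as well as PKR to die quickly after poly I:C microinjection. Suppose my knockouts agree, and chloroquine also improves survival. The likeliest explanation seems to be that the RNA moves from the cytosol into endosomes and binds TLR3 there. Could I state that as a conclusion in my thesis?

No, that route is unproven. You can say firmly that full, rapid killing in HeLa requires both proteins and that acidification inhibitors reduce it. However, a cytosolic sensor might recruit TRIF, chloroquine might protect through side effects, or RNA might spill outside during injection.

To name TLR3, show that knocking it down protects as well as knocking down TRIF. To address spillage, expel an equal dose beside PBS-injected cells and score nuclear IRF-3. For now, conclude that PKR and TRIF cooperate, and put endosomal transfer in your discussion as a hypothesis.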